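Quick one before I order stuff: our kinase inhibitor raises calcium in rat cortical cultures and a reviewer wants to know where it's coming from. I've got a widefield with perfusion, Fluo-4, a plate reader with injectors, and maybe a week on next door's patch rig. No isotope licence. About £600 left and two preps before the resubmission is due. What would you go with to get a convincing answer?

I'd use Fluo-4 on the plate reader to separate influx from store release, then confirm on the widefield. Buy thapsigargin, APV, NBQX, nifedipine and TTX, borrowing what you can to stay in budget.

On prep one, test your inhibitor in normal buffer, in calcium-free buffer with 0.5 mM EGTA, and after 1 µM thapsigargin for 20 minutes. Remove calcium only a minute or so beforehand, so the stores stay full. On the same plate, try 50 µM D-APV plus 10 µM NBQX, 10 µM nifedipine, and 1 µM TTX. Use four to six wells each, with vehicle injections, and check the inhibitor for fluorescence in dye-free wells.

A rise that survives calcium removal but disappears after thapsigargin comes from the ER. The reverse means influx, and the blockers suggest the route. If both abolish it, influx is probably triggering release. Block by TTX means it depends on firing.

On prep two, repeat the plate, adding a second inhibitor concentration, and image the decisive conditions. Measure neurites and somata separately, since a store-driven somatic rise can coexist with NMDA receptor influx in the processes. Restore calcium with the inhibitor still present, alongside a vehicle control, and finish with 50 mM KCl to identify neurons. Save patching for a result that points to a particular channel, or to check for an APV-sensitive current if you want to claim there's no NMDA receptor influx.

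If money remains, add a structurally unrelated inhibitor of the same kinase, since the reviewer may next ask whether the effect is on target.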